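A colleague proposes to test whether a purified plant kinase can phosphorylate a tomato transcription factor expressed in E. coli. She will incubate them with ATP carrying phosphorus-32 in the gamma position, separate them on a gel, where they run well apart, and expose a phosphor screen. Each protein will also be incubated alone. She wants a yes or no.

The radioactive label settles this review, because it shows only phosphate added during the reaction. Antibody blots and site maps also see phosphate acquired in E. coli, which a protein without a kinase domain can carry, although AtUBP1b is the sole example behind that warning. Those readouts need a checked preparation and a matching no-kinase baseline. Any phosphate her substrate arrives with is unlabelled and cannot register on the screen. She should proceed as planned, and answer yes if a band at the substrate's position requires both proteins.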